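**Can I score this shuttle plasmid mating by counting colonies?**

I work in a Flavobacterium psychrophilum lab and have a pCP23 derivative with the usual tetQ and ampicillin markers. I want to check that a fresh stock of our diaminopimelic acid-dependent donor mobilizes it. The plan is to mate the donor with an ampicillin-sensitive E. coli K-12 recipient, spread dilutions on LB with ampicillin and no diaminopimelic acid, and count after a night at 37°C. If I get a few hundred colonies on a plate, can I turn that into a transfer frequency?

**Best answer**

Yes, count the colonies the next morning and multiply up by the dilution and the plated volume. Transconjugants per mL equal colonies multiplied by the dilution factor, divided by the millilitres spread. Divide that by recipients per mL, obtained from plain LB plates of the same suspension, and you have transfer per recipient.

You may have heard colleagues distrust counts from this plasmid. Their trouble arises when F. psychrophilum is the recipient and selection is on tetracycline-TYES. Those plates can develop hundreds of recipient colonies after six or seven days, even with a plasmid-free donor, which is why gentamicin vectors are preferred for that job.

Your recipient is E. coli and your selection is overnight on ampicillin. Neither the organism nor the antibiotic involved in that background is on your plates, and the tetQ gene simply travels along without being selected. The donor drops out for lack of diaminopimelic acid, leaving recipients that have acquired ampicillin resistance.

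Run the mating as you describe it and report the frequency from your overnight counts.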